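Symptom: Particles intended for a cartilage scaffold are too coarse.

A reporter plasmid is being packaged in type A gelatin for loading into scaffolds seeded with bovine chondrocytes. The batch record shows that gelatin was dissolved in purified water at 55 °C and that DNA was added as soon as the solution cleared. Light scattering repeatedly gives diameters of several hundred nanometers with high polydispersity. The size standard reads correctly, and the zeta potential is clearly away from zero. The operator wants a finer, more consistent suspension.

Such readings commonly arise when DNA meets gelatin that has not yet cooled. Assembly at 55 °C yields a broad population with roughly double the diameter, or more, possibly because hot gelatin lacks the helices needed for compact packing. Keeping the mixture hot to loosen the chains is therefore counterproductive.

To correct this, start a fresh batch. Dissolve the gelatin as before, then equilibrate it and the 100 µg/mL plasmid at 37 °C. Add one volume of DNA to one volume of gelatin and vortex at top speed for 60 seconds. Gelatins vary and few have been examined, so confirm the improvement against a batch mixed hot.

If the size remains above 150–200 nm, screen mass ratios between 20:1 and 100:1. Use a measured ratio slightly away from neutrality, where clumping occurs.

Before exposure to medium, alternate the assembled particles between 55 °C for 30 minutes and 0 °C for 5 minutes, for four cycles. This improves survival without chemical crosslinking. Check it by nanoparticle tracking before and after four hours in medium at 37 °C.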